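This entry is for designing a shedding-resistant receptor, particularly Drosophila Robo3, by borrowing a design from a paralog. Robo1 can be made uncleavable by replacing its fibronectin type III (FNIII) domains with the first FNIII domains of Frazzled. In cultured cells, the same swap leaves Robo3's cleavage pattern unchanged. It also eliminates detectable binding to the receptor phosphatase RPTP69d, which raises the surface level of wild-type Robo3 but not that of the chimera. A phenotype from this construct could therefore be wrongly blamed on blocked shedding.

The surface response is probably lost because binding is lost. Why binding fails is unknown. As for the persistent cleavage, the cut may lie outside the swapped region, or the protease may tolerate the replacement. Alternatively, fragments in extracts could arise inside the cell or after lysis, masking a change in true shedding.

Check any candidate before making flies. Express it alongside wild type in cultured cells such as S2, with and without RPTP69d, then blot both lysates and medium for fragments, test co-immunoprecipitation with RPTP69d and measure the surface fraction. Look for less ectodomain in the medium, with binding and the RPTP69d-driven rise in surface fraction both intact.

One way to measure the surface fraction is to biotinylate surface proteins and divide pulled-down Robo3 by input Robo3. Another is to divide detergent-free ectodomain staining by the total fluorescence of GFP-tagged Robo3. The Frazzled chimera can serve as a non-binding control.

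If a candidate fails, the first thing to try is locating the cut in Robo3 itself, for example by sizing fragments against truncation standards or identifying the new terminus by mass spectrometry. Then make small deletions or substitutions around the site, keeping the native FNIII domains where possible, and repeat the check. A swap with different boundaries is another option.

The failure applies to this particular Robo3 swap in cultured cells, and the design remains a reasonable choice for Robo1. For other boundaries, Robo2 or vertebrate Robos, run the same inexpensive culture check with the relevant partners before investing in animals. When moving into flies, recheck cleavage in neural tissue.

By default, skip this swap for Robo3 and take forward only a construct that sheds less while keeping RPTP69d binding and surface regulation. If none does, do not attribute a mutant's phenotype to shedding alone.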